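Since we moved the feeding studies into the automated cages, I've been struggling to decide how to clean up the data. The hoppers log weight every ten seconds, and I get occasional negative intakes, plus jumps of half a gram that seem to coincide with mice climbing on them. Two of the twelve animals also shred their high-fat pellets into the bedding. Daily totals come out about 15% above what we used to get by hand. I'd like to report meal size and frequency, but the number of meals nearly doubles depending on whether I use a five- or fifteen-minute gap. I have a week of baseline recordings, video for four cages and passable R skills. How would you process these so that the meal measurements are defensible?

I'd clean the weight traces first, then let the data set the meal gap.

1. Take differences between stable readings before and after each disturbance, starting with a five-point running median. Climbing artefacts should reverse. Don't simply zero negative intakes, which inflates totals and could explain your 15%.
2. Set the minimum bout above empty-cage noise, typically 0.02 to 0.05 g.
3. Fit a mixture model to log intervals between bouts (mclust), and use the crossover separating within-meal from between-meal pauses. Fix that threshold across groups.
4. Tune on two videoed cages and validate on the other two.
5. Weigh hoppers and spillage for three days. Exclude shredders from meal-size analysis using a preset spillage limit.

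Report whether your conclusions hold at five, ten and fifteen minutes.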